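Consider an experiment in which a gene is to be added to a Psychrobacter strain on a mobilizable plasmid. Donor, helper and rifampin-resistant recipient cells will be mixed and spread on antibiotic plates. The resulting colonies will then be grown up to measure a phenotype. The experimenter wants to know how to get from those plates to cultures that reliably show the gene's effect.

Test empty pBBR1MCS-2 in the intended recipient before cloning, beside the native-replicon shuttle pPS-BR if you have it. Each part of this test follows from what must happen for a colony to appear.

First, the plasmid must enter the cell. Give the recipient one day to grow and the three partners two days to mate on LB at 22 °C.

Second, it must survive restriction and be copied. Success in other Proteobacteria cannot guarantee this. The plain vector functions in strain D2, while its failure in some Psychrobacter is known only anecdotally, and laboratories do not all get the same outcome. An inactive replicon is the probable cause, with transfer, restriction and selection still possible. Adding a 1.8-kb replication region from the native plasmid pP32BP2 yields pPS-BR, which replicates in DAB_AL12R and DAB_AL43BR. Since you may not need it, obtain it if that is easy, but postpone building it until the plain vector has been tried. Leaving both vectors empty prevents an insert from confusing the result.

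Third, the cell must grow under selection. Allow three days on 20 µg/ml kanamycin, which selects for the plasmid, and 50 µg/ml rifampin, which suppresses donor and helper. Resistant mutants can also grow, so:

Observed colonies = true transconjugants + recipient background + donor and helper background.

A no-donor control reveals the second term and a no-recipient control reveals the third. Both must be clear. Identifying colonies as Psychrobacter and recovering the vector confirms the first term.

Fourth, descendants must inherit the plasmid. Ignoring growth differences, a loss probability p per generation leaves a fraction (1 − p)^g carrying it after g generations, so small losses accumulate. Retention of pPS-BR remains undetermined. Measure it by replica plating after unselected growth, and keep experimental cultures selected.

The choice follows. Two failures call for confirming transfer into a permissive host, then examining selection and restriction before another replicon. Success with only the shuttle means cloning into the shuttle. Success with the plain vector means keeping it. In either backbone, verify the insert by digest and then measure the phenotype.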